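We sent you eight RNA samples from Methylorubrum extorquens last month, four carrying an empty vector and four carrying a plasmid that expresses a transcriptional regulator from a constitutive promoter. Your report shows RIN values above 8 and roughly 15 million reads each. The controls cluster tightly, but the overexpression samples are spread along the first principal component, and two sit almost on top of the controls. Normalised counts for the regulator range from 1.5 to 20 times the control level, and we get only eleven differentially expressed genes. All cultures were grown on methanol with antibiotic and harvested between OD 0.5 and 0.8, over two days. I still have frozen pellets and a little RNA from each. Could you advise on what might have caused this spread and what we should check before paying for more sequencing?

The likeliest cause is uneven expression of the regulator, with two cultures making too little to respond. Your RNA quality and read depth are adequate, so hold off on more sequencing. First, plot the first principal component against regulator counts, harvest OD and day. If it follows the regulator, these are the main candidates:

- Cells may have lost the plasmid or reduced its copy number, which can happen despite antibiotic if expression is costly. Use qPCR on pellet DNA to compare the backbone and insert with a chromosomal gene. Less than one copy per chromosome indicates poor maintenance, which can affect one construct even when the empty vector is stable. In that case, check that your antibiotic stops plasmid-free cells promptly on methanol, and try another marker if it does not.
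- Mutants with a damaged promoter or insert may have taken over. Amplify and sequence the whole cassette from each pellet, and inspect the existing reads for coding changes.

If it follows OD or day instead, suspect growth phase or handling, and include that factor in the analysis. Also check vector-derived reads to exclude a sample mix-up, and use the remaining RNA for RT-qPCR of the regulator.

Reanalysing with log regulator expression as a continuous predictor may recover more candidates than your eleven, though these will need validation.

For a repeat, use fresh, sequence-verified transformants with minimal passaging, harvest within a narrow range around OD 0.5, and confirm expression before submitting. If the construct slows growth or keeps mutating, switch to a cumate-inducible promoter and sample shortly after induction.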